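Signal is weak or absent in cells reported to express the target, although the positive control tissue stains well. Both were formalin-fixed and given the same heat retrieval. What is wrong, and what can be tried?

Most likely your cells express less target than the control tissue, since the antibody and detection clearly work there.

1. Expression may be low or absent. Check by western blot or qPCR first. If negative, check cell identity, passage and any required stimulation. If positive, try two to four times more primary overnight at 4°C, with polymer or tyramide detection.
2. The retrieval may not suit the cells. Compare 5, 10 and 20 minutes at pH 6 and pH 9. For coverslips, try 10 minutes of fixation without retrieval.
3. Unembedded cells may need permeabilising, so try 0.1% Triton X-100 for 10 minutes.
4. A secreted target may need trapping with brefeldin A for about four hours.
5. Even a specific antibody can understain some cell types, possibly through epitope masking. If staining stays weak, try one against another epitope before concluding that protein levels are low.

Include a known positive or transfected line, processed identically.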